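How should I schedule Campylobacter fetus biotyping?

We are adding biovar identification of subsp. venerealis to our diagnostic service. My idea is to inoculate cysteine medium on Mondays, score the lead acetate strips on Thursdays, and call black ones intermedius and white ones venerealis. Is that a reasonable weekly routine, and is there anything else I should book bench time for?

Add a Saturday reading for everything that is white on Thursday. Your schedule would call some intermedius isolates venerealis, because they are still negative at 72 hours. Going to five days catches the majority of them.

You also need two PCR slots. Beforehand, confirm the subspecies with nahE plus ISCfe1, choosing ISC2 primers if you can. Afterwards, genotype Saturday's negatives by L-cysteine transporter PCR: 310 bp means venerealis, while 714 bp points to intermedius without demonstrating sulfide production. If nobody works weekends, inoculate on Fridays and read on Mondays and Wednesdays.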